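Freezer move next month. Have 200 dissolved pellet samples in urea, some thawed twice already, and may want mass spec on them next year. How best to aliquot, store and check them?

Keep them at −80 °C and move them frozen, aliquoting only when each next needs thawing. Two thaws are unlikely to matter for mass spec. The main risk is warm urea, which carbamylates proteins.

1. Before the move, record box positions, volumes and thaw counts, and check that labels and caps are secure.
2. Move boxes on dry ice into a freezer already at temperature, with backup space arranged.
3. At the next thaw, mix at 20 to 25 °C just until all urea crystals dissolve. Stay below 30 °C, and avoid ice, which brings urea out of solution.
4. Make two mass spec aliquots of 25 to 50 µg, a small test aliquot and a reserve in low-binding tubes. Work in batches of about 20 with groups mixed, snap freeze, and split between two freezers.
5. Check about ten samples spanning the thaw histories by Bradford, with urea-matched standards, and on a stained gel without boiling. Look for protein loss or new low molecular weight smearing.
6. Before the full run, pilot a few and search for carbamylation on lysines and N-termini. Low, similar levels are fine. Otherwise, include it as a variable modification throughout.

If the twice-thawed samples mostly belong to one experimental group, tell the facility, since handling could then resemble biology.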